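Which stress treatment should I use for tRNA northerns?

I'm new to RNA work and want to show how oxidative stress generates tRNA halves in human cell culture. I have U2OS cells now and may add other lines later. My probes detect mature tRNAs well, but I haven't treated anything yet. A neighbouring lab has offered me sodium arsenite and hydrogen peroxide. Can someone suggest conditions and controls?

Order menadione and use it at 100 µM for 2 hours. Its halves are abolished by the antioxidant N-acetylcysteine (NAC), which is the kind of evidence your question needs.

Strong accumulation takes two things: RNases such as angiogenin escaping their inhibitor RNH1, and oxidation disabling RTCB, a ligase thought to mend nicked tRNA. Menadione causes both. Arsenite causes just the escape, cutting around 1–2% of tRNA, and NAC blocks neither the escape nor the cutting. You would have bands without grounds for attributing them to oxidation. Peroxide just disables RTCB, so you would see next to nothing and might decide oxidation is irrelevant.

Here is the workflow.

1. Set up dishes with vehicle, 5 mM NAC, menadione, and menadione plus NAC. Extract RNA at 2 hours. Don't top up with arsenite, as it won't raise the yield.
2. Blot for 5′ halves from initiator tRNA-Met and tRNA-Gly-GCC. Expect strong induction only with menadione alone.
3. Check RTCB by probing for pieces of precursor tRNA-Tyr. These pile up when its exons go unjoined and can be visible in 15 minutes.
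4. Check release in separate dishes expressing angiogenin with a C-terminal His tag for 48 hours. After stress, immunoprecipitate the tag from cytoplasmic lysate and blot for angiogenin and RNH1. A lower ratio of RNH1 to angiogenin indicates release.
5. To pull the events apart, try 500 µM arsenite, 1 mm peroxide stock diluted to a final 1 mM, and the two together for 2 hours. The mixture should give the most halves.
6. Retitrate dose and time for each new line. Precursor pieces alone point to RNases still being held, and modest halves alone point to working RTCB.

Do verify the pattern yourself, because it rests on single doses in U2OS and labs don't all agree. Confirm rescue with a non-thiol antioxidant too, since NAC can react with menadione. Resistance to NAC doesn't exclude every redox route for arsenite, and showing that angiogenin is required takes a knockout or knockdown because its relatives also make halves.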